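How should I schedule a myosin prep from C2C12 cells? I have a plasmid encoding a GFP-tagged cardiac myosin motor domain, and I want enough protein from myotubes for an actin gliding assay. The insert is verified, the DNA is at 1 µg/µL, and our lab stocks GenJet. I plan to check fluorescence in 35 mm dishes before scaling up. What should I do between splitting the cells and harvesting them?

Best answer: Transfect the myoblasts while they are attached, and begin differentiation that day. Skip the manufacturer's procedure of transfecting trypsinized cells in suspension, which leaves many cells rounded and gives few, dim myotubes. Waiting to transfect mature myotubes also fails.

1. Seed 300,000 cells per dish and grow to about 95% confluence, roughly 36 hours.
2. Combine 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature.
3. Replace the culture medium with another 200 µL serum-free DMEM, drip on the complexes, and incubate for 20 minutes at 37°C.
4. Add 2 mL warm growth medium and incubate for 3.5 hours.
5. Rinse with PBS and switch to differentiation medium containing 2% horse serum and 1 µM insulin.
6. Feed daily and harvest on day 7, since older monolayers may detach.

For 60 mm dishes, seed 600,000 cells and multiply DNA and volumes by 2.5. Budget for roughly a quarter of a microgram of purified myosin per dish, with wide variation.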